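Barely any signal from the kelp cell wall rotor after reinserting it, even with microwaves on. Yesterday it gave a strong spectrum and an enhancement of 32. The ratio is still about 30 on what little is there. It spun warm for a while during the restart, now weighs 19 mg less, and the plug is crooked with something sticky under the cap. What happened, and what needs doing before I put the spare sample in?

The plug almost certainly unseated during warm spinning, letting the thawed sample escape. The unchanged enhancement means DNP is working on what remains. Some of those 19 mg are probably in the probe, so hold the spare back.

- Tell the facility manager, warm the probe, and have the stator, optics and transfer line inspected, cleaned by the manufacturer's procedure and thoroughly dried.
- Save the remaining sample, check the rotor for cracks under magnification, and replace the plug and cap.
- Test spinning with a sound empty rotor, warm and then cold, and check tuning and carbon background. Unstable spinning calls for service.
- Make sure the spare has no excess liquid, a level plug and a tight cap. Weigh it, insert it into the cold probe, and eject it before any warm restart.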